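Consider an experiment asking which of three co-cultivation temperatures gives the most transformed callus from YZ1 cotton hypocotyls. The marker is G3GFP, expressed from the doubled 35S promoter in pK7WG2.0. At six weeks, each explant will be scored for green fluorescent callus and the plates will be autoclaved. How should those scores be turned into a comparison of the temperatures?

An explant scores positive when it bears transformed tissue and that tissue is visibly fluorescent. Hence:

Expected positive fraction = transformed fraction × probability of detection at scoring.

Detection becomes a concern in four-month somatic embryos, where G3GFP is pale although sfGFP and Clover remain bright. These plates are discarded at the callus stage, where G3GFP is strong, so embryo brightness never enters the equation.

The ordinary calculation therefore stands. Keep G3GFP, score against empty-vector callus, and compare temperatures using fluorescent explants divided by total explants on replicate plates.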